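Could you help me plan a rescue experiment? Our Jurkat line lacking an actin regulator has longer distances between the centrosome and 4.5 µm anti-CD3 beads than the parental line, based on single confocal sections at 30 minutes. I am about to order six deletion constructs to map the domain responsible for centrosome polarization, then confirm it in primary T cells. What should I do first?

First confirm the phenotype on a flat stimulatory surface. Jurkat cells can efficiently engulf these beads, so short distances may reflect internal beads, and you could end up mapping an uptake domain. Plate cells carrying mouse anti-CD3 on anti-mouse IgG-coated glass for 15 minutes at 37°C, fix, stain, and count centrosomes that z-stacks show centered at the glass. How much uptake distorts scores is unmeasured. Primary cells engulf beads too, so check membrane-stained stacks, score only confirmed external beads, and use glass if uptake is common.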